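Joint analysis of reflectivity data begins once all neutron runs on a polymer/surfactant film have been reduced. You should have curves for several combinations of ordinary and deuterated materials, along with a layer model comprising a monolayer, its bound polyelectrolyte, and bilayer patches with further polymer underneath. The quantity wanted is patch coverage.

Let each contrast have its own patch coverage, because isotopic composition may change it even when two contrasts agree.

1. Tie the monolayer, its bound polymer and all thicknesses to keep the model constrained.
2. Simulate and fit bilayer and underlying polymer fractions per contrast, including zero for both. Deuterated patches on D2O show mainly through their polymer.
3. Keep separate fractions only if they clearly outperform shared ones, since the effect is not established for every system.
4. Record zero as "none resolved", and repeat that film to check variability.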